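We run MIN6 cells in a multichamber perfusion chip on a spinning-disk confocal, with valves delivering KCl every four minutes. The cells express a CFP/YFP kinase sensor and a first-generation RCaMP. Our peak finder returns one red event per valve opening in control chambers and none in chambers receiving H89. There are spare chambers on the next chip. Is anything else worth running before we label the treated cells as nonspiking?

Yes, seed those chambers with cells co-expressing RCaMP and YC-Nano50, without the kinase sensor, which occupies the same channels as YC-Nano50. Small spikes barely occupy a micromolar-affinity indicator, whatever microscope you use, so RCaMP can look silent under H89 while calcium still rises. YC-Nano50 half-saturates around 50 nM.

Run the same valve program with and without H89, keeping the drug in both treated feed lines. Check that both indicators follow control pulses. Then call spikes from reversible, valve-locked yellow/cyan increases larger than buffer-to-buffer switching artifacts, noting that these calls come from parallel chambers.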